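Dear student,

Anyone filming fly cells would expect an actin label simply to show them crawling. Yet Utrophin-GFP slows pupal fat cells, probably by stabilising actin, and comparing labelled animals with each other cannot reveal this. Whatever lets us watch a living process may also restrain it. Now consider your project.

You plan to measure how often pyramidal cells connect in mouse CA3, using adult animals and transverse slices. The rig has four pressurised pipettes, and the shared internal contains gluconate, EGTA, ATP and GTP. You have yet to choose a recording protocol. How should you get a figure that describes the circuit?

With the shared recipe, every circuit would be dosed before being observed, so any interference would pass for normal behaviour. Your solution stands where the label did, and transmission where crawling did. I suspect an undercount.

In rats, patching can mask these connections, possibly through spilled ATP and GTP, giving 1% or less against 4–5% with nucleotide-free pipettes or voltage imaging. Mouse patching can reach about 9%, however, so borrow no correction factor. Interleave standard and ATP/GTP-free solutions in separate matched slices, monitoring rundown. Budget roughly 500 directions each, and more for a subtler difference. Compare the rates before crediting any scarcity to biology or cut axons.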